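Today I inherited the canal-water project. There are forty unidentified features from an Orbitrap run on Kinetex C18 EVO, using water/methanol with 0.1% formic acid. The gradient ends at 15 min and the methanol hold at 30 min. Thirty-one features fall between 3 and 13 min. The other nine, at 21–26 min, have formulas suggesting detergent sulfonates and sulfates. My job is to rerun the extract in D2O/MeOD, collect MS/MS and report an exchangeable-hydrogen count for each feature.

My first instinct is to copy the retention times. That should serve for the thirty-one gradient features, starting at ±0.4 min. But the nine late ones probably have polar heads and long apolar tails, and they sit in the hold. Such compounds can jump forward by up to roughly 10 min in deuterated eluents, leaving my copied windows empty.

So I will acquire and match all nine from 13 to 28 min, looking first for narrow, crowded peaks at 15–18 min. I need the whole span because some may stay where they were.

For n exchangeable hydrogens, my inclusion list needs offsets of (n−1) × 1.00628 in negative mode and (n+1) × 1.00628 in positive mode, isolated at about 1 m/z. I should expect about half the usual signal on average.

The evidence is limited and the mechanism unsettled, so I will run late surfactant standards in both eluents before trimming windows. Pairs must agree in accurate mass, fragments and homologue movement. If something seems lost, I will search the earlier full scans before lengthening the run.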